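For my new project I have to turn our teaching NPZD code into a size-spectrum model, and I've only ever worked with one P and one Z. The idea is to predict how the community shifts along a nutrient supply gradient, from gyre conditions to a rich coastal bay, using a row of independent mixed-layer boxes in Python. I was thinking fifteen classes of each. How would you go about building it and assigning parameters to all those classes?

I'd make every parameter a power law of cell volume, so thirty classes need only about a dozen numbers. Fifteen of each is plenty.

1. Turn P and Z into NumPy arrays, and check that one class of each reproduces the teaching code.

2. Space phytoplankton diameters logarithmically from 0.7 to 100 micrometres, with each grazer ten times its preferred prey's diameter.

3. Start with maximum growth near 1.5 per day and nitrogen half-saturation near 0.3 mmol per cubic metre at 5 micrometres, with volume exponents of -0.15 and 0.3. Cap growth below that size, since picoplankton aren't the fastest growers.

4. Set maximum ingestion near 5 per day for a 20 micrometre grazer, with exponent -0.16. Keep growth efficiency at 0.3 and grazing half-saturation near 1 mmol N per cubic metre.

5. Build a lognormal preference matrix, 0.5 to 1 natural log units wide, saturating ingestion on total weighted prey. Add quadratic grazer mortality.

6. Subtract a feeding threshold from each grazer's total weighted prey, stopping at zero. Start with 0.0018 V^0.27 mmol N per cubic metre (0.012 V^0.27 in carbon), where V is grazer volume in cubic micrometres. Giving every grazer the same refuge can overprotect tiny cells, the best nutrient competitors, leaving them dominant even in your bay. The scaling is uncertain, so also run a shared threshold and check both against observed size fractions, since total chlorophyll can look right either way.

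7. Vary deep nitrate logarithmically across about twenty boxes, holding exchange fixed. Integrate with solve_ivp for ten years, check the nitrogen budget and average the final few, as oscillations are normal.

You should see larger classes added as supply rises, while grazers cap the small ones. If only a few survive, add prey switching or a tiny immigration term. Base the quadratic mortality on total zooplankton, so its strength doesn't change with the number of classes.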